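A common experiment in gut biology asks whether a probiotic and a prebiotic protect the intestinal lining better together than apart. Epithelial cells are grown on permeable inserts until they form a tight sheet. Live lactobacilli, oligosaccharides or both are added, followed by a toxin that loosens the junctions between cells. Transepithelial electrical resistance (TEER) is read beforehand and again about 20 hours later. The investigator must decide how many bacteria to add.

Begin near 10⁵ cfu/mL and test tenfold steps from 10³ to 10⁸, with and without oligosaccharides, under toxin challenge. The customary 10⁷ or more can be a hundredfold too high, because joint protection can peak at a low inoculum and vanish above 10⁷. One partial explanation is that large inocula reach full density unaided, leaving the oligosaccharides no growth advantage to confer.

Wash the bacteria free of MRS broth and apply treatments two hours before toxin. Calculate R as final TEER divided by baseline. With 20% MRS plus toxin as the reference, percent protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin). Choose the inoculum at which the combination most exceeds the sum of its separate components.

Simpler readings cannot replace this series. Overdosed monolayers may keep a high TEER until challenged, protective cultures may acidify to about pH 5, and bacteria alone can favor a much higher dose. The starting value rests on limited work with one strain and one cell line, so confirm the peak in an independent run.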